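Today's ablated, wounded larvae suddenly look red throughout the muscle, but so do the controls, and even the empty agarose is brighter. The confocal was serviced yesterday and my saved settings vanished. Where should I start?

Start with the acquisition settings. Brighter empty agarose points to the microscope, most likely higher gain or laser power, or a changed light path after the service.

1. Open a good pre-service raw file and reload its settings, usually with a Reuse or Apply function. Otherwise, copy them from the metadata.
2. Match the display range and turn off autoscaling, which can make ordinary background look bright. Compare raw pixel values.
3. Check gain, offset, laser power, pinhole, detector mode and dwell time. For mCherry, use 561 nm excitation, collect at roughly 580 to 650 nm and set the pinhole to 1 Airy unit. Scan green and red sequentially.
4. Image empty agarose with the laser off. If it stays bright, look at offset, gain or room light. If it goes dark, suspect excess excitation or reflected laser light, and check the dichroic and detection window. Reflection is strongest at the coverslip.
5. Test a non-transgenic larva and an untreated carrier in fresh agarose and medium, which also checks for a contaminated mount.

If the old settings still give high background, send the facility or engineer before-and-after files and ask for a power and filter check, since the same laser percentage may now deliver more light.

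For time-critical larvae, use another microscope or fix some with matched controls. Avoid pooling intensities from before and after the service.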